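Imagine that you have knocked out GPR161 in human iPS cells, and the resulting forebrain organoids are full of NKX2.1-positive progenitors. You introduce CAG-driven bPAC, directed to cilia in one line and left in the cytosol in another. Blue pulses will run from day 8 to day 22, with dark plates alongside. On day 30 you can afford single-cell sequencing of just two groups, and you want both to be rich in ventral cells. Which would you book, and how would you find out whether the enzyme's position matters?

Book the parental mutant, lit and dark. It is tempting to choose the lit cytosolic line, because in zebrafish and cultured cells Hedgehog inhibition appears specific to ciliary cAMP. In these organoids, however, prolonged cAMP elevation from either site suppresses ventralisation. Sustained production may overwhelm compartmentalisation, though that explanation is untested.

So first, rank your groups by cyclase activity. Expect the most ventral cells in the parent, similar or somewhat fewer in dark bPAC lines, and the fewest in both lit bPAC lines. Count the lit cytosolic group as treated until specificity has been shown at your dose and duration.

Second, pilot continuous 500 nM forskolin. If raising cAMP everywhere restores dorsal identity, plan for cytosolic bPAC to do likewise.

Third, control dark activity. Wild-type bPAC leaks enough to rescue partly without light, so use F198Y, handle cultures under 660 nm light, and compare each dark line with its parent.

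Fourth, begin with 470 nm pulses of 100 ms every two minutes, because 500 ms pulses can harm viability. Illuminate cultures without bPAC too.

Fifth, test position directly. For each construct, calculate D = ventral fraction in darkness − ventral fraction in light. Estimate D(ciliary) − D(cytosolic), with a confidence interval, as the construct-by-light interaction. Ciliary rescue alone shows only sufficiency, and a nonsignificant interaction does not establish equal potency. To seek specificity, lower the light or expression and measure cAMP in both compartments.

Sixth, stain siblings before sequencing. Score PAX6 separately from NKX2.1 and NKX2.2, since they need not move reciprocally. Add FOXA2 and GSX2 to identify the region. GPR161 loss tends to give FOXA2-positive, hypothalamus-like tissue even under a telencephalic protocol, whereas GSX2 would point towards ganglionic eminence.

The evidence comparing compartments is thin. Rely on it for the direction of the effect, and measure the size in your own cultures.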